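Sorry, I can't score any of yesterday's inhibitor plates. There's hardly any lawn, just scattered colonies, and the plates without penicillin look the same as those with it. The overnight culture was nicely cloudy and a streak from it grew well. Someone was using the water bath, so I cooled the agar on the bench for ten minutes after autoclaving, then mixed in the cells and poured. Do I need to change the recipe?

No, keep the recipe. Most likely the agar was still hot enough to kill the cells. Ten minutes out of the autoclave, a bottle can easily be above 70 °C. The good streak shows that the culture was alive, and the equally poor growth without penicillin clears the antibiotic.

Next time, hold the agar in a 45 to 48 °C bath for at least 30 minutes, or nearer an hour for 500 mL or more. If the bath is taken, use a 50 °C incubator and allow longer, or cool on the bench with occasional swirling until you can hold the bottle comfortably. Swirl before judging, because the middle stays hotter than the glass. Add the penicillin only then, since heat damages it too, followed by fresh overnight culture at your usual amount, typically 1% by volume, and pour straight away.

The only other cause worth considering is too small an inoculum, so check the volume and any dilution you used. To tell the two apart, spread one plate's worth of cells on plain agar alongside the repeat. A lawn there with a sparse seeded plate means heat, while sparse growth on both means too few cells.

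If temperature remains awkward, pour the plates without cells and swab the lawn on once they have set. Zone sizes will differ a little, so include your positive control.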